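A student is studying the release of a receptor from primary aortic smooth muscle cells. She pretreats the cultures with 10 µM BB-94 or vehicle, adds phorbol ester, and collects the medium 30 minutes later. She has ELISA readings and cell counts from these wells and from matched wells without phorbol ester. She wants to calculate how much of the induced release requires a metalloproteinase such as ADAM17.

The usual approach equates the drug-sensitive fraction with the metalloproteinase contribution. Its flaw appears in unstimulated collections lasting days, when BB-94 can spare shedding that depends on ADAM17 and stable knockdown has to decide.

To see whether that matters here, consider how a reading arises. Receptor released per cell equals release rate multiplied by time, t. Let b be the basal rate, m the induced metalloproteinase rate and u any other induced release. Stimulated wells contain (b + m + u)t. Subtracting matched unstimulated wells leaves V = (m + u)t.

If the drug blocks a fraction e of m, the same subtraction for treated wells leaves D = ((1 − e)m + u)t. Therefore:

1 − D/V = e × m/(m + u).

This gives the desired fraction when e approaches one. Her collection covers 30 minutes of phorbol stimulation, conditions under which BB-94 inhibits shedding well. She should go ahead, normalize to cell number, and report 1 − D/V with a confidence interval across biological replicates. Because BB-94 is broad in its action, the estimate describes metalloproteinases as a class.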